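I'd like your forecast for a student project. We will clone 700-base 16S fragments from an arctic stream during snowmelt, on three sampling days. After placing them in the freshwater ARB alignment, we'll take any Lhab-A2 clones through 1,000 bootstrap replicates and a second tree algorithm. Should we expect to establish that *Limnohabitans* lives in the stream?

Each of your follow-ups re-examines a single underlying record. Whatever is distorted in that record reappears each time, looking ever more convincing. In optical scans of the eye, collagen can shift polarization so that sound tissue appears missing, and the false hole persists across viewing planes.

Your replicates and algorithms are further views of one alignment. You may get strong support for Lhab-A2 and still announce the wrong genus.

That is because curated alignments and labels can mislead among such close relatives. Lhab-A2 apparently comprises a *Limnohabitans* lineage and a *Polaromonas*-related one. The latter comes mostly from snow, ice and arctic streams, so I'd suspect it here, though only the sequences can decide. Export references from across the tribe, and add near-full-length cultured members of every nearby genus, *Polaromonas* included. Discard the gaps and realign them jointly with your clones. Build trees using the long references, and again with everything cut to 700 bases. Claim *Limnohabitans* only if your clones stay with it in both. If they wander, write "Comamonadaceae, database label Lhab-A2".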